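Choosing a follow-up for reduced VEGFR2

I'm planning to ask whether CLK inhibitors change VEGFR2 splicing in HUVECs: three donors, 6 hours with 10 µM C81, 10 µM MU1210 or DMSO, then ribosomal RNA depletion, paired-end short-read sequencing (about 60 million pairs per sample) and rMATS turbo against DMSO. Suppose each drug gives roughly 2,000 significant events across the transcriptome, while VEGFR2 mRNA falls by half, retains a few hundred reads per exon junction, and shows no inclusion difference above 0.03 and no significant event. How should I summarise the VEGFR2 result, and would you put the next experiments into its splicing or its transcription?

The telling detail is that VEGFR2 still has a few hundred reads per junction after its mRNA has halved. A negative splicing result can simply mean that the sequencing or analysis was too insensitive, but at that depth, sampling error in inclusion is roughly one to three percentage points per sample. Across three donors, a shift of ten points should be visible, and your estimates never exceed three. The roughly 2,000 events per drug also show that both compounds acted within six hours and that the pipeline detected splicing changes in these very libraries. Short reads are poor at linking distant exons into full isoforms, but they measure local inclusion well.

For missplicing to explain the loss, about half of the VEGFR2 transcripts would have to be diverted into a product that left almost no trace. Very efficient decay or an unannotated event could do that, but ribosomal RNA depletion retains nuclear and incompletely processed RNA, so you would usually expect some aberrant junctions or a local rise in intron coverage. You can see both in the existing alignments, and nothing you describe points that way.

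I would summarise it as follows: "C81 and MU1210 each caused widespread splicing changes and reduced VEGFR2 mRNA by about half at six hours, with no detectable change in VEGFR2 splicing despite good junction coverage (all inclusion differences at most 0.03)."

Put the next experiments into transcription. Start by comparing intronic and exonic VEGFR2 counts in the data you have, then measure nascent RNA with a short 4-thiouridine pulse or intron-specific RT-qPCR. A roughly twofold fall in nascent RNA would account for the result, whereas unchanged synthesis would point to faster decay. If transcription is down, look upstream at its regulators, which may themselves be among the misspliced genes.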